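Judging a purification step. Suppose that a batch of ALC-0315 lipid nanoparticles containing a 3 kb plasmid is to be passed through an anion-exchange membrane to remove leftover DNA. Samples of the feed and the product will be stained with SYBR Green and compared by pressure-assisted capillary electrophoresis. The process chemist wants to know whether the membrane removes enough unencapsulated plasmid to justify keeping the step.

The usual run, at normal polarity in bare silica, hides free plasmid beneath the particle peak, so unpurified material can look clean. Apply a dynamic neutral coating to suppress electroosmotic flow and use −10 kV with 0.6 psi, which brings free DNA out first. The overlap and its remedy have only qualitative support, from one plasmid. Therefore, check that two known plasmid spikes enlarge the early peak as expected in both feed and product. If they do, judge the membrane from concentrations calibrated with matrix-matched standards. Otherwise, use an independent assay.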